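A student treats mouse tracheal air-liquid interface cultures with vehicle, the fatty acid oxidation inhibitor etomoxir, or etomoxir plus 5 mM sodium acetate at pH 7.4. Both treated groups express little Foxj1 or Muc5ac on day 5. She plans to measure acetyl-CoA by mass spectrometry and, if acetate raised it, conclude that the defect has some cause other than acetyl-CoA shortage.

No culture received acetate without etomoxir, although this dose can itself prevent airway differentiation.

**1. Would higher acetyl-CoA justify her conclusion?**

It would not. Acetate could refill the pool while suppressing differentiation, conceivably through feedback on fatty acid oxidation. Evidence for this suppression is limited, so she must check her own cells.

**2. What should precede mass spectrometry?**

She should compare vehicle (V), etomoxir (I), acetate (S), and both (B) in at least three independent cultures, with matched sodium and pH and a day 0 reference. Using mean log expression, recovery is (B − I)/(V − I), and the best she can expect is about (S − I)/(V − I). If that limit approaches zero, the test is uninformative and she should seek a harmless dose.

**3. How else can she test for a shortage?**

She can separately inhibit SLC25A1 and ATP citrate lyase, without etomoxir, and count ciliated cells around day 10. Fewer ciliated cells in healthy cultures would fit a cytosolic shortage. Labs disagree on this outcome, so a negative result needs confirmed depletion and a further attempt with knockdown or BMS-303141.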